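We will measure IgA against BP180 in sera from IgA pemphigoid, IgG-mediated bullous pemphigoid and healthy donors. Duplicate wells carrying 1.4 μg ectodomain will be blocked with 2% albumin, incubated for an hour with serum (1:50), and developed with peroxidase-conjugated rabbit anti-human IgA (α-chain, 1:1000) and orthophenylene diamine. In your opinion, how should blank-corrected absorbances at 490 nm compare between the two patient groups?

Your signal should follow the amount of IgA retained on BP180, so the first concern is whether the conjugate also detects the abundant bound IgG in bullous pemphigoid sera. That would require recognition of shared light chains or gamma chains. An alpha-chain-specific reagent should have little of either activity, and cross-reactivity of roughly a percent would add little absorbance, whereas erasing the group difference would require a substantial failure of specificity. A well coated with purified IgG would confirm this easily.

IgG could also compete with IgA for epitopes. However, 1.4 μg is a generous coating, even though only part will adsorb, and competition would mainly lower IgA readings in the IgG-rich sera. It is unlikely to reverse the ranking.

A more realistic source of overlap is that IgG-mediated disease does not exclude an accompanying IgA response. Bullous pemphigoid patients quite often have some IgA against BP180, while some IgA pemphigoid sera have low titres or recognise other targets. This limits classification of individuals more than comparison of groups.

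I would expect higher blank-corrected absorbances overall in the IgA pemphigoid group, with most sera above the healthy donor range. The bullous pemphigoid group should be lower on average, with some sera at donor levels and others clearly positive. Those positives most likely contain real anti-BP180 IgA, so use the healthy donors to set your cutoff.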